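A low colony count from a washed root looks like proof of a poor colonizer. My reading on Bacillus says otherwise: clumping strains can build thick films that shear off in the rinse, so some of the best performers score modestly. Photographing roots before and after reveals the loss. The general point is that a cleanup can remove the target along with the dirt.

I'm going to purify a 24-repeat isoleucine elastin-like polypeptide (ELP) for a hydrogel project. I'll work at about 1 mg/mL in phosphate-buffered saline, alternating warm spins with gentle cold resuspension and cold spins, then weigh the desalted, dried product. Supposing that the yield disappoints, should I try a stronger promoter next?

First I should look at what I'm throwing out, because a step that rejects clumps also rejects any product inside them. My cold spin is the rinse, and ELP that hasn't redissolved is the sheared film. The weight would read low, and I'd rebuild a plasmid that might be fine. The remedies differ, though. Roots call for gentler handling, whereas I may need rougher handling to get the product into the fraction I keep.

Leucine ELPs of about 20 repeats can remain aggregated long after cooling below their assembly temperature, particularly above roughly 0.4 mg/mL, while longer versions dissolve. Even that varies among labs, and for isoleucine it is only my suspicion. A gel of the cold pellet beside its supernatant should settle it. If the product is in the pellet, I'll minimize warm time, dilute below 0.4 mg/mL, and bath sonicate on ice for 30 minutes before the cold spin, then repeat the gel to see whether the band has moved.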